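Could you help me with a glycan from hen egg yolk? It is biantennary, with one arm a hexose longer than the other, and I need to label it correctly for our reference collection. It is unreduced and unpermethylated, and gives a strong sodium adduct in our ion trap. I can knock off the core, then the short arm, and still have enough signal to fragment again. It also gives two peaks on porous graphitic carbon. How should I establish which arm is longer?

Plan on running both cleavage orders, because a 1→6 linkage gives a different spectrum in each.

Start with your present route, isolating the C ion that holds the branching mannose and long arm. Fragment it and measure the 60, 90 and 120 Da losses. A long 6-arm should give about 4 : 6±1 : 1±0.5, since the 3-arm came off last. Picking the tallest peak would therefore mislabel your vial. Call it 1→3 only if the 90 Da loss is at least fivefold each of the others.

Next, take fresh intact ions and remove the short arm before the core. A long 6-arm should now give about 5 : 3.5±1 : 1±0.5. Suspect a mixture if the 90 Da loss exceeds its route's range without reaching fivefold dominance.

Collect both chromatographic peaks, leave them for six hours at room temperature, and reinject them. Anomers will each regenerate the same pair.

The ratios have had little testing across instruments, so try a known standard first. Even a good match cannot rule out a minor isomer.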